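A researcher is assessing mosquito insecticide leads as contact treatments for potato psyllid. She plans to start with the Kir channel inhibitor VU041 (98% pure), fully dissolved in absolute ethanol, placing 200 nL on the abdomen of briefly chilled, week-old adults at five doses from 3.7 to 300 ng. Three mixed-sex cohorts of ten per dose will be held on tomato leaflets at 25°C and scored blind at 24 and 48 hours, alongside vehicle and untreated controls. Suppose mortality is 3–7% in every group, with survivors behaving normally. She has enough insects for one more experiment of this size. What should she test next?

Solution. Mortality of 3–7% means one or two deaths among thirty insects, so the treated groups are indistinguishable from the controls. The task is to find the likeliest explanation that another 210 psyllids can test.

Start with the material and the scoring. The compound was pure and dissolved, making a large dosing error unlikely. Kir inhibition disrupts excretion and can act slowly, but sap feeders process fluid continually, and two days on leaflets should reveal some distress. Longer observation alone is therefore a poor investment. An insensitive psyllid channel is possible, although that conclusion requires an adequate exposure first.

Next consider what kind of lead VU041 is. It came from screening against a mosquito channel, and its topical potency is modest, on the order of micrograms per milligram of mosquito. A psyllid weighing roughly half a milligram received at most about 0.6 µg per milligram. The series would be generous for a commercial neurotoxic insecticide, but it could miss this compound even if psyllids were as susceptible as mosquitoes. Yet the amount applied matters only if it gets in. Does dissolving a lipophilic compound in ethanol ensure that? The solvent soon evaporates from a waxy insect, and all five doses could have stayed on the surface.

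The flat result cannot separate too little compound from poor delivery, so the choice rests on what limited experimental evidence in psyllids suggests. VU041 can look inert in ethanol alone, yet kill well within her dose range when a little nonionic surfactant is included. This comes from a different psyllid species, and better uptake is only the presumed cause.

The risk of a formulation failure is high enough to test before raising the dose. She should rerun 3.7 to 300 ng with 0.01% Tween-80 in every dose and in the vehicle control, using her last thirty insects for 300 ng without Tween to show whether the surfactant makes the difference.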